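Staining intact cells is meant to tell you which antibody fragments bind the outside of a receptor. Yet some fragments selected against purified receptor stain only when a particular drug is present, probably because they grip drug and receptor together. Leave the drug out, and you discard real binders.

Now take two synaptic proteins, gephyrin and a shortened collybistin. Mix clean gephyrin trimers with collybistin in buffer, and no complex survives a sizing column. Add brain lipids and one appears, probably because they help gephyrin make a necessary contact with itself. In both cases, a tidy assay omits something that the interaction leans on.

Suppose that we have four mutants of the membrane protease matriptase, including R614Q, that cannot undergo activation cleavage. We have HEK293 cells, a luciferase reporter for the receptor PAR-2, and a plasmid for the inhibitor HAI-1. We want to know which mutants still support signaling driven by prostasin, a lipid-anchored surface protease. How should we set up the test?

Notice that these partners normally meet in a membrane. Remove one from its surroundings and an interaction can lose the contacts or positioning that made it productive. Our tidy option would be to pipette on soluble prostasin, and its membrane attachment would then be the missing drug or the missing lipid. We would risk calling working mutants dead and declaring cleavage essential.

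The analogy can't tell you which constructs will suffer, so here is the fact. Wildtype responds to soluble prostasin, while R614Q stays at background. With coexpressed, anchored prostasin, the two signal about equally. The weakly active uncleaved form probably needs its partner in the same membrane, although dose and exposure time also differ.

So, unlike the drug or lipid, our missing ingredient is best made by the cells. In each well of a 24-well plate, cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, with 50 ng of firefly reporter and 20 ng of Renilla. Cross every variant with active prostasin, inactive S238A and empty vector. Score the other mutants only once R614Q signals with active anchored prostasin.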